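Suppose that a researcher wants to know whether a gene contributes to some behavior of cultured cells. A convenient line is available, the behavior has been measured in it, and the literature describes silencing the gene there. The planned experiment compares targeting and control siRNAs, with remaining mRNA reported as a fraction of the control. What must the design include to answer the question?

If cells start with abundance A and retain fraction f, relative qPCR reports fA/A = f. Abundance cancels, so a published knockdown cannot by that ratio show there was much to remove.

RNA-seq preserves an estimate of A in parts per million: 1,000,000 × gene value / protein-coding total. Calculate it from controls in several unrelated studies, which were not selected for this gene. If it stays below roughly one while the modest housekeeping gene TBP is well detected, silencing will probably be uninformative. Choose another line, and start only after confirming expression in your own stock.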